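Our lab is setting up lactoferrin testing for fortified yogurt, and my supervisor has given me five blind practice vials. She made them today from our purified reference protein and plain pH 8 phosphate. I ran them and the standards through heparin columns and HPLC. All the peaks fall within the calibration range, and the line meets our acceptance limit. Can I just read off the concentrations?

Yes. Read them from the curve and allow for any volume changes. Hidden losses arise when a food holds on to lactoferrin or supplies metals, such as calcium, that interfere with heparin capture. Your vials are reference protein in buffer, so they behave like your standards. Additives and repeat extractions have nothing to fix here.

Once you start on actual yogurt, check how much of a known addition you recover. Results in dairy foods vary between labs, so confirm any extraction buffer in your own product.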